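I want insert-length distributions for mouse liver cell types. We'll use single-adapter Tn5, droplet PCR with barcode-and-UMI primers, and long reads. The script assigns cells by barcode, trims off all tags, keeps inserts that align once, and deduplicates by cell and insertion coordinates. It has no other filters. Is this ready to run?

Your strands will have ends that can pair with each other, which raises the question of self-copying. An untagged end probably folds over and copies the tag on its own strand. With one Tn5 adapter, expect most dual-barcode reads to show the same UMI twice, roughly 80% on one platform. They're normal products, whose tag copies can correct each other, and rejecting them would waste much of a library.

For that to affect your answer, though, either the insert would have to change or some decision would have to depend on UMIs. The insert isn't duplicated, and your script never consults a UMI. You'll get the same lengths whether the ends match or not, so run it as written.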